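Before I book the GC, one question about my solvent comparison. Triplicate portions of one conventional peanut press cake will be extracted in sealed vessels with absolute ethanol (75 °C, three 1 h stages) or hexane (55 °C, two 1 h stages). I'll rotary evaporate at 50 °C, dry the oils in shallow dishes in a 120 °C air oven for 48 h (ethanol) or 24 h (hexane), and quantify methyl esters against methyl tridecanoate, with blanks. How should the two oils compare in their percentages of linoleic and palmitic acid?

I start from the fact that both solvents are extracting the same peanut triglycerides. Ethanol also takes more phospholipid and other polar material, but I would expect that to move the main fatty acids by only a point or two at most. As extracted, the oils should look very similar.

If the GC nevertheless showed a large difference, with clean blanks and tight triplicates, where would I look? The blanks contain no oil to damage, the triplicates share the same treatment, and methyl tridecanoate added for analysis cannot report earlier losses. That takes me back to the oven. A shallow layer of oil in air at 120 °C is essentially an accelerated oxidation test, and ordinary peanut oil typically resists those conditions for only a few hours. Both 24 and 48 hours are well beyond that.

Linoleic acid, with its bis-allylic hydrogens, oxidises much faster than oleic acid, forming fragments and polymers that no longer appear in its methyl ester peak. Palmitic acid largely survives, so its share of the remaining esters rises. I would expect this to shift linoleic acid by many percentage points, easily exceeding the solvent effect. The ethanol oil also gets twice the exposure. Its co-extracted phenolics and phospholipids could protect it, narrowing or even reversing the gap, but I would not count on that lasting two days.

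So, as planned, I expect both oils to be depleted in linoleic acid, most likely with lower linoleic and higher palmitic percentages in the ethanol oil, because of the drying. Before booking the GC, I would switch to drying both identically to constant mass under vacuum or nitrogen at about 40 to 50 °C, using separate portions for any oven measurement. Then I would expect nearly matching profiles, roughly 25 to 35% linoleic and 10 to 13% palmitic acid.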